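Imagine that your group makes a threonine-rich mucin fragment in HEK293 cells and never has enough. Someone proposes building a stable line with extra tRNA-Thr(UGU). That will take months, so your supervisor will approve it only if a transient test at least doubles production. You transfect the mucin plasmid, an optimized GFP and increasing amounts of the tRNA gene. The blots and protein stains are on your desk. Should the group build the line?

Most of you would divide mucin by GFP and look for a doubling. The careful ones would first inspect GFP, see that its threonine codons nearly all end in C, and conclude that this tRNA cannot affect it.

But you should expect that GFP to rise. Threonine tRNAs are scarce in these cells, and optimizing codons does not guarantee supply. A modified wobble uridine may let this tRNA read C-ending codons, though that idea is borrowed from yeast.

Consider what this does to your decision. Suppose mucin triples and GFP doubles. Your ratio is 1.5, and you cancel a project that cleared the bar.

So here is the calculation to remember. Call the mucin signal M and the total protein L. At dose d, the fold change is [M(d)/L(d)] / [M(0)/L(0)]. A stable endogenous protein will also serve as L once you have checked it against total protein. Then calculate GFP's own fold change. Unless that is flat, mucin over GFP tells you only which protein responds more.

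Now build the experiment around that calculation. Confirm the tRNA's scarcity by measurement, because gene copy number misleads. Count every threonine codon in both genes. Vary one tRNA at a time, since tRNA genes may compete. Add a GFP titration without mucin, in case mucin affects it, and try unrelated tRNAs for specificity. Average separate transfections, and check plasmid uptake if delivery looks uneven, because loading controls cannot fix that.

Next, measure both mRNAs against an endogenous transcript and calculate protein per mRNA. Polysome profiles can add support, as can comparing response sizes among synonymous versions.

We know this behavior for one tRNA in one cell line, so measure it afresh elsewhere. As for your supervisor, recommend the line if mucin per total protein reliably doubles.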